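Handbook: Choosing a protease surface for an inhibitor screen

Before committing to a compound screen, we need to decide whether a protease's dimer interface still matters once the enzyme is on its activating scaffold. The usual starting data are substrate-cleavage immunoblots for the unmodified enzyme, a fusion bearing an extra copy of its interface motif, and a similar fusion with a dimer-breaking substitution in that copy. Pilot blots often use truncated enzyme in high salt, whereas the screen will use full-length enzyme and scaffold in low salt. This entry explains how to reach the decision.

1. Check the geometry. The flexible linker must let the motif reach the interface in its native orientation, or a lack of inhibition means little. Six residues are enough for caspase-9, but other proteins may differ.

2. Build a scrambled tail before judging the target. This step matters most. Retain the linker and composition, and shift the key contacts out of register. A substitution that breaks a symmetric dimer acts on both subunits, whereas a substituted tail faces a healthy site at high local concentration. It can shut the enzyme down and make a good target look like a fusion artifact.

3. Treat the substituted tail as a weaker competitor. Estimate the uncapped fraction as 1/(1 + C/K), where C is effective concentration and K is the untethered dissociation constant. If C starts at a thousand times K, a hundredfold loss of affinity still leaves about 90% capped.

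4. Run unfused, native-tail and scrambled-tail enzymes at equal concentrations under screening conditions, with replicates. Repeat whenever the protein form, activator or buffer changes. A control that looks harmless in the pilot can inhibit on the scaffold, because conditions favoring partner binding may favor tail binding too.

5. Advance the surface if the native tail inhibits and the scramble behaves like unfused enzyme. Inhibition by the substituted tail then suggests leftover affinity and is no reason to cancel.

6. Defer the decision if the scramble inhibits. Test a different scramble and the linker alone to learn whether chance binding or the fusion itself is responsible.

7. Record only that the surface is required. Its partner remains unidentified, and in caspase-9 the same surface also binds Apaf-1. A screen that reads only dimerization needs further justification.

Support for this practice is limited to one protein and one scramble, with residual binding inferred, so always perform step 4 on your own target.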